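An ingredient that travels with a sample can change how strongly it registers. In competitive antibody assays of vaccines, the preservative thimerosal depresses the signal, possibly by harming proteins on the plate. Against a preservative-free standard, this can be mistaken for extra antigen, however many replicates are run. Each formulation needs its own reference.

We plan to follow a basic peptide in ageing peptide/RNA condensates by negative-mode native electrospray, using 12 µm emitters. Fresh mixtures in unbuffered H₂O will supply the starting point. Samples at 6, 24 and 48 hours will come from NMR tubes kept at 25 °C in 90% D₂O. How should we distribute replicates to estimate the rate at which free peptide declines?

The baseline and later samples differ in medium as well as age, so any effect of the medium on detection will pass for change over time.

- D₂O matches the preservative.
- The fresh H₂O mixture matches the preservative-free standard.
- Electrospray matches the detection plate, though the chemistry differs.
- Apparent peptide loss matches apparent antigen gain, since both arise from weakened signal.

Heavy water alone can remove nearly all of a peptide's negative-mode signal, probably through sodium adduction. RNA persists, making the spectrum look trustworthy. A matched reference is therefore insufficient here, because there may be no peak left to compare.

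Spend the first replicates on fresh mixtures in H₂O and 90% D₂O, at equal concentration and emitter size, in both polarities. Then try 1 µm emitters or ammonium acetate. If enough signal returns, replicate every time point, including zero, in one solvent under those conditions, and confirm amounts by quantitative NMR.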